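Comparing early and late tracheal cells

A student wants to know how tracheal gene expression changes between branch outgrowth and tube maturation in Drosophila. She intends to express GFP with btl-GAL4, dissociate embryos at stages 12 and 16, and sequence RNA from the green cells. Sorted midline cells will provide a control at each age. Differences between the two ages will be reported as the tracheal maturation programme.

A label that shows the trachea clearly under a microscope does not necessarily isolate it. The microscopist recognises branches by shape and position, and dissociation removes both clues.

Cells sorted on the direct reporter btl-enh-RFP-moe show only about a twofold gain in trachealess and contain many transcripts belonging to neither trachea nor midline. This is established for pooled stages 11–16, with one sorting protocol and arrays of amplified RNA. A GAL4 label and narrower stages need their own test. If other tissues are present, their development could be mistaken for tracheal maturation, and the midline controls would not correct it.

The student should therefore qualify the sort separately at each age.

1. Choose qPCR markers specific at that age to trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm. Confirm that each amplifies readily from unsorted cells.
2. Define the GFP gate using age-matched cells with no reporter.
3. Make small replicate sorts, and compare each with its own starting suspension.
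4. Keep the label and gate only if tracheal markers increase sharply while the four tissues outside trachea and midline all but drop out.
5. If they do not, move to a more tracheal-specific label, raise the stringency of the gate and exclude aggregates. These are reasonable changes whose payoff is still unmeasured, so return to step 2 afterwards.

The label and gate are changed together because there are two plausible routes to a mixture. One is collection of labelled amnioserosa, lateral ectoderm and endoderm, in which the direct reporter is detectable. The other is carryover of unlabelled or autofluorescent cells. A failed panel demonstrates impurity without choosing between them.

She should begin sequencing when both ages pass, keeping her midline controls in the design.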